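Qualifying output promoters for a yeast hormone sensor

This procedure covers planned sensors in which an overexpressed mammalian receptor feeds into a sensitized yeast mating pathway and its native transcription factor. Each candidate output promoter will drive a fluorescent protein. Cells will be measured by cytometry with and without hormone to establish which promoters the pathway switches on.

1. Treat a matched constitutive reporter alongside the candidates. Pheromone lifts even constitutive reporters up to about fourfold in sensitized yeast, and hormone acting through that pathway may do likewise, mimicking induction.
2. Subtract equally treated reporter-free cells, so that background is not counted as output.
3. If the control rises, try dividing fluorescence by side scatter for each cell, then compare treated with untreated. A control ratio near one supports using the adjustment.
4. If the control is level, keep the raw ratios. Qualify only promoters whose response exceeds the control's.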